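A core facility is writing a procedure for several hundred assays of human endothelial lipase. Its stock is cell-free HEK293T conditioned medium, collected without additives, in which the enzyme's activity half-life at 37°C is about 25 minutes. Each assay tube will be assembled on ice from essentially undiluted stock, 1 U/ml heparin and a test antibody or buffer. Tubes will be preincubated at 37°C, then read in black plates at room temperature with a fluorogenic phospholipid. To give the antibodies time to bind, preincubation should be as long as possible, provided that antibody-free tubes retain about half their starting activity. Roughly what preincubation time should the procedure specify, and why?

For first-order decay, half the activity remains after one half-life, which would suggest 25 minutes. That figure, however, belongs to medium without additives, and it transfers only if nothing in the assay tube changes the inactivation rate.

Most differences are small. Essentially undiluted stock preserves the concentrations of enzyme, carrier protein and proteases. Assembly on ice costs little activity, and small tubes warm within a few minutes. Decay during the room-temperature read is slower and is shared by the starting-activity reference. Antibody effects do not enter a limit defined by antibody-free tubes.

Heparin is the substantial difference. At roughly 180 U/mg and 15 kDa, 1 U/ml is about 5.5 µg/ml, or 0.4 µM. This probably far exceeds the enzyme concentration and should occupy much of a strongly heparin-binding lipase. The procedure will govern several hundred assays, so a wrong guess about that binding would be repeated throughout. Do the stated facts fix even the direction of its effect? They do not. With no cells present, heparin cannot release more enzyme, but a ligand can favour either an active or an inactive state. Protection of the related lipoprotein lipase is only an analogy.

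The missing piece is empirical and cannot be calculated. Soluble endothelial lipase tends to decay faster in 1 U/ml heparin at 37°C, by somewhat more than one and a half times. The mechanism is unresolved and support for the exact factor is thin. Applied to a 25-minute stock half-life, it gives roughly 15 minutes, and keeping the original timing would leave only about 30% activity.

Specify about 15 minutes at 37°C, because heparin probably shortens the time for which half the activity survives. Confirm this once with a brief antibody-free time course in the complete mixture, measured against its own starting activity.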